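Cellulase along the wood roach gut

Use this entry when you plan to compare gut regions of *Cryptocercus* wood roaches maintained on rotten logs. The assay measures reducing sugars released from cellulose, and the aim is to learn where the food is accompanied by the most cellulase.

1. Slit each region and separate contents from wall. In oak-fed adult *Odontotaenius disjunctus* beetles, the wall gives whole midguts a lead that their contents lack.
2. Keep the wood particles, which can hold enzyme. Sonicate, spin, and add the activities of supernatant and extracted pellet.
3. Assay the walls too, since roaches may divide their activity differently. To check recovery, confirm that both fractions roughly add up to intact segments from other roaches.
4. Rank regions by contents per gram of insect, and record walls separately so that they cannot mask the order.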